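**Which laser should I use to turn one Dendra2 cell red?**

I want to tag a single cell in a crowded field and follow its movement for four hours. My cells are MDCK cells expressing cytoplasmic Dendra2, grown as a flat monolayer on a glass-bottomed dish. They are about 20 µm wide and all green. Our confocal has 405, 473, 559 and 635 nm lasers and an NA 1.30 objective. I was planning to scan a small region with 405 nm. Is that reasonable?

**Best answer:** Yes, go ahead with 405 nm. It causes trouble in thick, densely labeled tissue, where its cone converts cells above and below the target. That is when primed conversion with simultaneous blue and red light is worthwhile. Your cells form a monolayer, so the cone has no other cells to mark in those directions. Draw a small region well inside the cell's borders, scan briefly at low power, and check with 559 nm excitation. Stop when the cell is clearly red, confirm that adjacent cells are not, and start your time-lapse.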